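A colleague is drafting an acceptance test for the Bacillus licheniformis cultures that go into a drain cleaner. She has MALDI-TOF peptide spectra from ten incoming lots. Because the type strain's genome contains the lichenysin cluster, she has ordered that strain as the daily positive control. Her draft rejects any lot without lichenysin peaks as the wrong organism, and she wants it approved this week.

This draft could fail sound runs and reject authentic cultures. Type strains, including this one, can carry the cluster yet show no lichenysin. Base the specification on measured spectra of your actual production strain, and use a chemically confirmed producer as the daily control. Test cell-surface extracts and supernatants separately across media and harvest times. Bacillibactin, common in supernatants, is too widespread to serve as a substitute marker. Confirm identity by protein fingerprinting. If identity and control both pass but lichenysin never appears, record "not detected under these conditions."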